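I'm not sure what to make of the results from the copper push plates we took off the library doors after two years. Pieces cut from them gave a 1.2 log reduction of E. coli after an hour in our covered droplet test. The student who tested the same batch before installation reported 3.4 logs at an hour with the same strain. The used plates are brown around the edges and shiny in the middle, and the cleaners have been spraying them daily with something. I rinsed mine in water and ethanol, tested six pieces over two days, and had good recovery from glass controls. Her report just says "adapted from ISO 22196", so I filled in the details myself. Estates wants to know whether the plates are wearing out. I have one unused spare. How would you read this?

You can't tell yet whether they've lost activity, because the two tests may not be comparable. Differences in broth strength, droplet depth, cell preparation or temperature can shift a copper result by two logs, and that's my first suspect. Cleaner residue or tarnish comes next. The metal itself is unlikely to be wearing out, provided it's solid copper rather than a coating.

The spare will settle it. Cut it up and test it alongside shiny centres and brown edges, using your current method and rinse, with three pieces of each plus glass on three days. Keep some spare untouched, and ask for the student's notebook if it survives. Look at how she grew her cells, since ISO 22196 uses agar and broth-grown E. coli can be harder to kill on copper. That may not hold in every lab, so if you used broth, compare both on the spare.

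If the spare also gives about 1.2 logs with your method, the gap is probably down to method. Polish a piece to check that storage tarnish hasn't slowed it too. If the unpolished spare gives nearer 3.4, the loss is real. In that case, wash some used pieces with detergent and polish others to bright metal. Recovery after washing points to residue, while recovery only after polishing suggests oxide or a stubborn film. Find out what the spray is, since products containing wax or silicone can leave a barrier. Include unrinsed pieces if you have any, as those are what people touch.

For now, I'd tell Estates that the cleaned plates still kill about 94% of E. coli in an hour in the lab, and nothing so far justifies replacing them.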